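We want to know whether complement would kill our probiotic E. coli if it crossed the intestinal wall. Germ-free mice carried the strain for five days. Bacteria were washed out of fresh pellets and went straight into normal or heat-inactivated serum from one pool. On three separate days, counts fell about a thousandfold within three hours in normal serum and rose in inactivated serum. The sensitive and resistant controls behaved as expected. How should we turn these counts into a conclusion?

Take the counts at face value and report the strain as complement-sensitive under these conditions.

To derive the measure, suppose that N₀ cells enter each tube. Without complement they multiply by a factor G, so the inactivated tube ends with N₀G cells. Complement reduces that yield by a factor K, leaving N₀G/K in normal serum. Defining F = CFU(t)/CFU(0) gives F(inactivated) = G and F(normal) = G/K. It follows that log₁₀K = log₁₀[F(inactivated)/F(normal)]. Here F(normal) is about 0.001 and G exceeds one, so complement accounts for more than three logs.

K depends on the state in which the cells arrive. That causes trouble when an LB culture stands in for intestinal bacteria, because a strain killed after LB can multiply in serum after growth in M9 glucose. Such experiments need a minimal-medium arm and, ideally, uncultured gut cells.

Your bacteria went directly from pellets into serum, so no broth had a chance to reset them. Further media are unnecessary for this reading. Report each day's values, noting that the mice had no competing microbiota.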